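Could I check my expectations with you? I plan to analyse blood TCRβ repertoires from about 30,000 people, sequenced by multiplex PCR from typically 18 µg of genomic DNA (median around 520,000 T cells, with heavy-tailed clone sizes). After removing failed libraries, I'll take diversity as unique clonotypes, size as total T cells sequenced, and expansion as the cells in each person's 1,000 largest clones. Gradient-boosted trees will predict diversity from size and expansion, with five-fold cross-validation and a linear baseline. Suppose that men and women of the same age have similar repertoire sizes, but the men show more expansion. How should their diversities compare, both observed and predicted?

With genomic DNA, each T cell contributes roughly one productive TCRβ template, so a repertoire is a count of cells divided among clonotypes. Because clone sizes are heavy-tailed, a few clones hold many cells, while most clonotypes appear only once or twice. The top 1,000 clones contribute just 1,000 clonotypes however large they grow, so diversity depends mainly on how many cells are left outside them.

For a rough illustration, take 520,000 cells. If the top clones hold 50,000 in a woman and 100,000 in a man, that leaves 470,000 and 420,000 cells. With similar clone sizes in the remainder, he has about 11% fewer clonotypes.

Could the model miss this because sex isn't an input? That would require the sexes to differ substantially in their remaining small clones at the same size and expansion. At this depth those clones are mostly singletons in both sexes, which leaves little room to cancel the effect. Extra expansion just below the top 1,000 would only widen the gap a little.

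So the men should have lower observed diversity, and their out-of-fold predictions should be lower by about the same amount. Even the linear baseline should capture most of it, since the relationship is close to a subtraction. Similar residuals for men and women of the same age would mean that expansion accounts for the gap numerically, while leaving its biological cause open.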